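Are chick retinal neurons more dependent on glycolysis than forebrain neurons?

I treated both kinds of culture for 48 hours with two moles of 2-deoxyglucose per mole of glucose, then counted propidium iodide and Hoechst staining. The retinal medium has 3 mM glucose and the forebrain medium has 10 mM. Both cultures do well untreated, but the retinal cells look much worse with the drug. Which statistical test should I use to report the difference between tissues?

No test can yet separate tissue from medium. One culture received 3/6 mM glucose/inhibitor and the other received 10/20 mM. Those treatments share a ratio, but the more dilute one can be more lethal. Healthy untreated cells don't resolve this, because an otherwise adequate glucose supply may fall short once a competitor is present.

Put both cultures in a common base medium, matching density and volume. Treat each with 10/20, 5/10 and 3/6 mM for 48 hours. At every level, include glucose alone and glucose with mannitol replacing the drug. For each independent preparation, calculate:

Excess death = dead fraction with drug − dead fraction with mannitol.

The dead fraction is the propidium iodide count divided by the Hoechst count. Compare tissues at identical concentrations, and verify inhibition in both, for instance by a fall in NADH/NAD+. If the curves coincide, your original contrast probably came from the media.

Support for this concentration effect is limited and comes from mouse neurons, so let your curves show whether and where it appears in chick.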